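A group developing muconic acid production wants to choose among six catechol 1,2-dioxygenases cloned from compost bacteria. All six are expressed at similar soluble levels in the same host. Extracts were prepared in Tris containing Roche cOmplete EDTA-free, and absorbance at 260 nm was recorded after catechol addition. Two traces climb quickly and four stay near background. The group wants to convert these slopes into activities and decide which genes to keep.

Begin with the signal. Each catechol cleaved yields one cis,cis-muconate, for which we use an absorption coefficient of 16.8 per mM per cm. By the Beer-Lambert law, a slope s in absorbance per minute, corrected for empty vector, corresponds to s/(16.8 × l) mM per minute over a path of l cm. For assay volume V and sample volume v, it follows that

U/mL = (s × V)/(16.8 × l × v).

This counts only the activity that survived preparation. Let T be the activity of fresh, untreated extract, c the fraction spared by the cocktail and f the fraction spared by storage. As a simple model,

measured activity = T × c × f.

Ranking the existing slopes assumes that c and f are alike for every candidate. Yet c can be around one twentieth for a yeast catechol dioxygenase, despite the absence of EDTA. Likewise, f can be about one half after a day of refrigeration and near zero after freezing. These sizes reflect one enzyme, and bacterial values must be measured. The two fast candidates cannot supply c for the other four.

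One slope cannot separate three unknowns, which dictates the procedure.

1. Bring f close to one by lysing fresh cells cold, near pH 7.5, without EDTA, and assaying promptly without freezing.
2. Set c to one in half of each pellet by omitting the cocktail. Lyse the other half with it.
3. Measure both in 50 mM Tris-HCl, pH 7.5, with about 0.5 mM catechol at 20-25°C, including empty-vector and known-active controls. The untreated half estimates T, and the ratio of treated to untreated activity estimates c.
4. Expose some untreated extract to the original cocktail dose for the original time. A gain on omission and a loss on addition confirm interference. Desalting old extract is no substitute, because reversibility is unknown.
5. Rank the genes by T. Investigate iron loading, tags or substrate preference only where T remains near zero.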